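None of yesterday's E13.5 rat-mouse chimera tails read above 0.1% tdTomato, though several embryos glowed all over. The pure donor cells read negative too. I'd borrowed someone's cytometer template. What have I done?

You've most likely read tdTomato in the wrong channel. With glowing embryos and negative pure donor cells, the fault is almost certainly in the cytometer setup, so those percentages say nothing about chimerism.

Open a blank experiment and run donor cells, checked under the microscope, alongside unlabelled cells with every detector on. Then check these in order:

- The template may use the wrong laser or filter. You want 561 nm excitation with roughly 585/15, often labelled PE, and that laser switched on. A 488 nm laser with 585/42 works, though less brightly.
- The voltage may be too low or the gates misplaced. Put unlabelled cells just above the noise, keep donors on scale, and redraw the scatter and positive gates. Very bright cells can pile up beyond a gate's upper edge.
- Inherited compensation or a viability gate may be removing the positives. Clear the compensation, and use DAPI, since tdTomato spills into the PI and 7-AAD channels and gets discarded as dead.

Reopen yesterday's files ungated and uncompensated, starting with the donor tube. If any recorded channel shows a bright population, you can probably rescue the data by regating. Otherwise, rerun any leftover suspension, or estimate rat contribution by species-specific qPCR or ddPCR on remaining tissue or genotyping lysates.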